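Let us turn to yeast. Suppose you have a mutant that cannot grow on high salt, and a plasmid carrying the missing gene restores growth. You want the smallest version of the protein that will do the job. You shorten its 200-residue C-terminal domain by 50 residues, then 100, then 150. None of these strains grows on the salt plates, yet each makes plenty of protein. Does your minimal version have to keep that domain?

Activity does not always fall steadily as a protein gets shorter. It can vanish and then come back, because part of a domain can be worse than none. The leftover piece may misfold, strand the protein in the wrong compartment or jam its working parts, all while the protein remains plentiful. Your three strains might simply share that problem.

So take off all 200 residues. Find the likely junction from a model and an alignment, and cut at several positions around it. Express the detached domain separately as well. Then measure growth rates in salt, since a glance at a plate can miss weak rescue. Set empty vector to zero and full length to one hundred, and plot growth against the amount removed. If the line turns upward at the junction, and fresh transformants agree, the domain is unnecessary for growth under those conditions.

Will that happen? We have too little evidence to give odds. But you can begin to argue that the domain is needed only after the rest of the protein has been tried without it.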